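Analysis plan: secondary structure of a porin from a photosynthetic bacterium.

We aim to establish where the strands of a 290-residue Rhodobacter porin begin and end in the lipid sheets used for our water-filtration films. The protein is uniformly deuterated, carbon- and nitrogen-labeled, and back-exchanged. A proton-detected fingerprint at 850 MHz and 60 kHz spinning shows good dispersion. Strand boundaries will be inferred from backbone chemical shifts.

We will commit time at the outset to one complete extra pair of linking experiments in addition to the conventional six. The six associate carbons only through amide peaks, many of which will overlap in a porin this large. They could leave three quarters of the chain unassigned, which would hide most strand boundaries. One pair may cut that to about half, with diminishing returns thereafter.

Acquisition will begin with (H)CANH, followed by brief trials to estimate the signal and time requirements of the longer experiments. The remaining core spectra are (H)(CO)CA(CO)NH, (H)CONH, (H)CO(CA)NH, (H)(CA)CB(CA)NH and (H)(CA)CB(CA)(CO)NH.

Given adequate signal, the extra pair will be 4D (H)COCANH and (H)(CO)CACONH, with nonuniform sampling if time is tight. These connect an amide to its own CO/CA pair and to that of the preceding residue, so each link uses two carbons known to belong together. Failing that, we will acquire 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH, which reveal the previous and next nitrogen without carbon matching.

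All experiments will be defined in the FLYA library. Tolerances will be 0.07 ppm for protons and 0.4 ppm for carbon and nitrogen. We will perform ten runs with a population of 50 and 15,000 iterations, accepting shifts with at least 80% agreement. A residue will count only within a stretch of two or more, each having at least two assigned backbone atoms.

We will repeat the calculation on subsets of the peak lists and move to manual extension when coverage levels off. Because agreement between runs does not prove correctness, every automated stretch will be inspected, in the 4D spectra where available, before boundaries are inferred.

The anticipated gains have little backing across different proteins, and our subset runs will test them. They do not justify omitting a core spectrum or calling either pair more time-efficient. Regions invisible through motion or poor back-exchange will be reported as undetermined.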